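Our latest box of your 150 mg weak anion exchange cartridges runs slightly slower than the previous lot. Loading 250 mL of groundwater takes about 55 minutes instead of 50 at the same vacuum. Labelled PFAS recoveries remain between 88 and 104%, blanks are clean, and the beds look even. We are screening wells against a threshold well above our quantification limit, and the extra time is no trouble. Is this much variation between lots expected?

Yes, a difference of about 10% in flow is normal between cartridge lots. Small variations in particle size, packing and frit permeability are enough to cause it.

You have gone from about 5.0 to 4.5 mL/min, which is in line with the usual loading rate of around 5 mL/min, and slightly slower loading does not harm retention. Recoveries of 88 to 104%, clean blanks and even beds show that the cartridges are working well for your screening.

Carry on at the same vacuum with your usual batch QC, and note the new lot number in your extraction records.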